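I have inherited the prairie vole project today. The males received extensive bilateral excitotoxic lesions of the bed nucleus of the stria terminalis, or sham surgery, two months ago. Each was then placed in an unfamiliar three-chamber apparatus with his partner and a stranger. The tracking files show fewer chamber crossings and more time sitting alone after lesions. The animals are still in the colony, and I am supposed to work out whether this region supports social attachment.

Before I call sitting alone a social choice, I need to know what state the animal is in. This nucleus is mostly GABAergic, so even a nonselective lesion removes inhibition. In male mice, chronic loss of those cells can bring on epilepsy within two months, probably by releasing the posterior basolateral amygdala. New surroundings appear to provoke seizures, and our apparatus was new. A seizing or postictal vole would score as unsociable. The mouse evidence is thin and may not carry over, so I have to measure this.

First, I will have the videos coded and watch them blind, transfers included. I will use modified Racine stages: 1 for facial movements, 2 for head nodding, 3 for clonus of one forelimb, 4 for bilateral clonus with rearing, 5 for falling and 6 for death. I will also search the colony log for unexplained losses.

Second comes the part that matters most, which is synchronized video and EEG during the social test. Footage misses subtle events, and home recordings could miss whatever the apparatus provokes. Both groups will get frontal and parietal screws with a cerebellar reference. After recovery, I will sample at 1 kHz across several home-cage days, the transfer and the full session.

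Third, I will set thresholds from baseline and sham traces and line up every still bout with the EEG, looking for spikes and for large discharges followed by flattening.

Fourth, I will report seizure incidence and calculate partner contact twice, once over the whole session and once omitting each seizure through to EEG recovery. A persistent deficit could still reflect epilepsy, and a short quiet trace will not exclude rare or deep events.

Finally, I will propose reversible inhibition or earlier testing for the attachment question, keeping the EEG because neither is known to be seizure-free. For now, my summary will say that lesions reduced movement and contact, with seizures as a possible cause.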